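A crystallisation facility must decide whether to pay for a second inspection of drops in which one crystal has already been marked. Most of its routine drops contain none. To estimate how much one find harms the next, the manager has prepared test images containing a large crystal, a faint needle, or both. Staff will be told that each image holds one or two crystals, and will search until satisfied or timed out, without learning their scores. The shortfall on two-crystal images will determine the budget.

Let a and b be the hit rates for each crystal alone, and d the rate of finding both. Independence predicts ab, so the shortfall is ab − d. Promising a crystal prolongs search only until the first find. Without feedback, b therefore rises by some amount x, while d, which needs a further find, barely moves. If a stays steady, the shortfall grows by about ax, overstating the case for reinspection. Tell staff "zero, one or two," and accept empty answers. The size of x is poorly established, but piloting both wordings would estimate it.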